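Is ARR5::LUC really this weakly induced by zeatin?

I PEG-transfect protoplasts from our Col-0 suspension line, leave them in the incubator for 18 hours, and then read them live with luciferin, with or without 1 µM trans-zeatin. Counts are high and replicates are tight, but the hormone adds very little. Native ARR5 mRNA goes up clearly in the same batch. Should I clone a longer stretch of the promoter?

Try a shorter incubation before recloning. Add luciferin about 6 hours after transfection, record an hour of baseline, and then give zeatin. Over 18 hours the plasmid produces luciferase regardless of hormone, and that pool probably drowns out the new enzyme, which fits your healthy mRNA response. The ratio you measure is 1 + induced signal/background, so high starting counts flatten it, even after dividing by baseline. The best interval may differ in your line, so test 4, 6 and 8 hours against overnight and favor clean separation from mock over brightness.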